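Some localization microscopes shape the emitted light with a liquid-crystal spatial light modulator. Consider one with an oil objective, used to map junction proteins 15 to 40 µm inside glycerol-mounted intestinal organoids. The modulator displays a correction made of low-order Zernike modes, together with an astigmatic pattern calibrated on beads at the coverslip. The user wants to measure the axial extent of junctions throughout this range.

The correction contains only low-order modes, so higher-order spherical aberration still accumulates with depth. As with a deformable mirror, it reduces ellipticity, and junctions appear axially compressed. Refitting the calibration cannot replace the missing sensitivity.

Strengthen the astigmatic pattern as you go deeper. For each depth, simulate spots with the oil-to-sample mismatch, refocus, and subtract just the modes the modulator corrects. Vary the astigmatism until the fitted width difference follows the original bead curve against z. Display that amplitude, and test it with known stage steps scaled for focal shift.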